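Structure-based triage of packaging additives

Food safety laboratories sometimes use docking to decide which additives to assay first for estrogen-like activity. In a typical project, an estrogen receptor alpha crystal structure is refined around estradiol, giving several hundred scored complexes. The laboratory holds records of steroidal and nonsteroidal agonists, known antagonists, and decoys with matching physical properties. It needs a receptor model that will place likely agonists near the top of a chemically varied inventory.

An analyst might accept only complexes that preserve estradiol's crystallographic orientation and hydrogen bonds. Yet the additives encounter a pocket from which estradiol has been removed. A site fitted closely to a correctly placed steroid may exclude other families and perform below the crystal, whereas one formed around an inverted steroid may admit them. Candidates should therefore be chosen for diversity of interactions and judged by screening performance.

Begin by summing normalized docking and protein-quality scores with equal weights and retaining about 25 complexes, regardless of pose. Represent each, and the crystal, as an interaction fingerprint. Its bits record, residue by residue, hydrophobic, aromatic and ionic interactions and strong and weak hydrogen bonds, with charge signs and donor and acceptor roles kept distinct.

Apply hierarchical clustering with the Jaccard distance:

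d = 1 − (interactions common to both / interactions found in either)

Start from a cutoff of 0.6 and consult the dendrogram to reach a handful of clusters. The essential rule is that every cluster supplies its best-scoring member, even a solitary complex with a reversed ligand. Where resources allow, test small clusters in full.

Withhold some agonists, then dock the remainder, the decoys and the antagonists into each representative and the crystal, taking the best of three runs. Evaluate agonists against decoys and against antagonists separately, using:

S = 100 × (A − 1/3)/(2/3)

Here A is the area under the curve of true-positive rate against the square root of false-positive rate, and random ranking gives S = 0.

Next, obtain each family's enrichment at 1%, 5% and 10% by dividing its recovered fraction by the selected fraction of the library. A high overall score earned entirely on steroids is a poor guide for additives. Adopt the models that cover the relevant families, or the crystal if it does better.

Support for this procedure comes from class A GPCRs and a single docking program, so its value for nuclear receptors must be checked on the withheld agonists. Success does not establish that a pose is physically correct, and fingerprints cannot replace an adequate set of known actives.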